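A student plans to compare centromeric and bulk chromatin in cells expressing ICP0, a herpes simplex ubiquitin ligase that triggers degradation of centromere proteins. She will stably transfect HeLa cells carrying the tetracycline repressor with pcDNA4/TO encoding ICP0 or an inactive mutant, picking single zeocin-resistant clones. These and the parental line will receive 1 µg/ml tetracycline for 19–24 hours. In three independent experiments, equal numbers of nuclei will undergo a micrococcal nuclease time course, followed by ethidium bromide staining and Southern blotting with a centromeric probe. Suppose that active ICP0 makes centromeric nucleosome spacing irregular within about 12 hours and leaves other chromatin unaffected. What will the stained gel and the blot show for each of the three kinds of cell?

Micrococcal nuclease cuts linker DNA, so regularly spaced nucleosomes give a ladder with steps of roughly 180–190 base pairs. Irregular spacing gives fragments of varied length, which blur into a smear. Induction for 19–24 hours leaves enough time for ICP0 to accumulate and produce a change that takes about 12 hours.

Ethidium bromide stains all the DNA. Centromeric sequences make up only a few percent of it, too little to alter the visible pattern, whereas the probe reports on those sequences specifically. Tetracycline cannot explain a difference, because all three lines receive it.

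The stained gel will therefore show essentially the same normal ladder for parental, mutant and active ICP0 cells, shifting towards mononucleosomes as digestion proceeds. On the blot, parental and inactive-mutant cells will both give clear centromeric ladders. Only cells expressing active ICP0 will give a blurred ladder, with smearing between the bands and loss of distinct higher multimers.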